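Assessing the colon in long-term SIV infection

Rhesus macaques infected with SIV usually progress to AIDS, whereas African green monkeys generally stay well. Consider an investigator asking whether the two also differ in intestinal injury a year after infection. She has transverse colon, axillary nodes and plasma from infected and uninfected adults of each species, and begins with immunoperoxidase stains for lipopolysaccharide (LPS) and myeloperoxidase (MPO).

Comparing the species directly can reverse the answer. Normal green monkey lamina propria contains more of both markers than normal rhesus tissue, sometimes as much as in chronic rhesus infection, beneath an intact epithelium. Proceed as follows.

1. Average 100 × positive area / tissue area over 9–12 fields per animal at 200×.
2. Most importantly, compare each value with the uninfected range for that species and tissue. Chronically infected rhesus serve as the positive control.
3. Trace claudin-3 along three or four stitched stretches at 100×, and calculate 100 × damaged length / total length.
4. Stain the colon for E. coli, and the nodes for both E. coli and LPS.
5. Confirm with plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

A failing barrier shows increased staining, epithelial gaps and microbial products in distant nodes. Abundant but unchanged staining with continuous epithelium and nearly empty nodes indicates containment. The species difference rests on limited evidence and has no reliable fold value, so each laboratory should measure its own baselines.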